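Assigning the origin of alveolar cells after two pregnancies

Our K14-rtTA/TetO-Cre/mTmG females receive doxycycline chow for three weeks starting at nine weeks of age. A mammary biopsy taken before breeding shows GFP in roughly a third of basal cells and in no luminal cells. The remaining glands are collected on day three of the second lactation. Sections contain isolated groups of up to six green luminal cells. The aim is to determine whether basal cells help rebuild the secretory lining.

GFP records that Cre acted at some time in a cell or its ancestors, but it does not record when. K14-rtTA/TetO-Cre can act in luminal cells during pregnancy without doxycycline, making leak the leading explanation for these groups. A clean biopsy, a long washout and absent K14 staining all fail to exclude a brief episode during gestation.

1. Breed never-induced females carrying all three transgenes, and collect them on day three of their second lactation. Everything else depends on this control. Virgins and first-time mothers have had less opportunity to acquire background. Give each driver its own control, because drivers differ.
2. Record luminal clones per square millimeter of epithelium, cells per clone and the percentage of luminal cells labeled. Normalizing prevents differences in sampled tissue from passing as differences in labeling.
3. Calculate excess = induced mean − never-induced mean, using one value per mouse because sections from one animal are not independent. Without an excess, the clones give no support for basal origin. Even an excess may come from rare luminal labeling that the biopsy missed.
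4. Check each clone for adjacent green basal cells. Their absence favors recombination in the luminal lineage. Their presence becomes less informative as basal labeling rises, because chance contact increases.
5. Follow up any excess by labeling luminal cells almost completely in a separate cohort. Score ducts and alveoli separately through both pregnancies. Substantial basal input would dilute the label, whereas normal glands are expected to retain it. If it declines, exclude expansion of initially unlabeled luminal cells.
6. Until controls are available, report probable doxycycline-independent luminal recombination, with basal origin unestablished. Add our colony's measured background when available, since evidence for the leak is limited and qualitative. Do not claim that conversion is impossible, as it can follow transplantation or luminal ablation.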